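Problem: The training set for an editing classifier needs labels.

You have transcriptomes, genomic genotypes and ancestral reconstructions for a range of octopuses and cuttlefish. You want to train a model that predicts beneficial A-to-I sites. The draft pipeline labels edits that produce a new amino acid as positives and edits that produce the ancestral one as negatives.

Beneficial and compensatory editing both commonly restore ancestral residues, so those labels are unsound. Pool the sites, inferring ancestral editing without the species being scored. Multiply the strongly edited synonymous count by the recoding-to-synonymous ratio among weak sites. Without any benefit, at most that many strong recoding sites favour A and become G at the background nonsynonymous rate. The remainder should reach at least the synonymous rate. A significant shortfall supports collective benefit but supplies no individual labels. Published findings are mixed, so retest with other species, then other ancestral editing criteria.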